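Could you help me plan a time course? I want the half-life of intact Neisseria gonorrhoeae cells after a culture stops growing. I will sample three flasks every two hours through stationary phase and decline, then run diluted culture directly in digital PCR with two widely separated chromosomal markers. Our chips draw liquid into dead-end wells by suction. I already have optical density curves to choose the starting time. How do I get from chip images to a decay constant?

A hasty half-life could blend lysis in the flask with lysis in your reaction tube. Master mix can break gonococci before partitioning, and if older cells differ in fragility, the slope changes too. Fast pipetting merely shortens the contact.

1. Verify that your chip accepts successive additions without washout.
2. At each time, dilute in fresh Graver-Wade medium for about 0.1 cells per well, and partly fill the wells with that suspension alone.
3. Add PCR mix to reach 1x, then oil immediately. This order matters most, because cells now meet the reagents where their markers cannot separate. Begin cycling with 10 minutes at 95°C.
4. Calculate λ = ln[q0/(qA × qB)] from the fractions negative for both markers, for A and for B. Concentration is λ × wells × dilution, divided by the suspension volume in those wells.
5. For each flask, fit ln(concentration) against time. If the decline is linear with slope −k, the half-life is ln(2)/k.

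Validate against plates using growing cultures. How much rapid premixing would bias your counts is unknown, so include premixed aliquots early and late.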